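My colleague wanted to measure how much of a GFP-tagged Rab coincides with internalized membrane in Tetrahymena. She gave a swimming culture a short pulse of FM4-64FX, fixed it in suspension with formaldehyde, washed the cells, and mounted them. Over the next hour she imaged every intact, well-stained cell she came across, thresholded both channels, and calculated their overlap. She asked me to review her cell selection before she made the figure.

These cells were fixed before they ever met a coverslip. Living Tetrahymena can develop dye-filled, apparently multivesicular phagosomes while immobilized, especially during long spells in polyethylene oxide, and then cells must be screened in the dye channel before overlap is measured. A fixed cell cannot mount that response, so her hour at the microscope created no such structures. Taking every intact, well-stained cell was appropriate. She should keep the full set and report each channel's intensity in the shared pixels as a fraction of the intensity in its own mask.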